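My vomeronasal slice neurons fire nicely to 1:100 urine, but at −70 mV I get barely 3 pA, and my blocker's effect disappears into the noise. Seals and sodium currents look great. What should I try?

Nothing is likely to be wrong with your cells. Vomeronasal neurons have input resistances of several gigaohms, so the few picoamps that urine evokes are enough to make them fire. You need a bigger signal.

If any neuron type will do, try 5 s puffs of 10 nM 17β-estradiol 3,17-disulfate (E1050), which can evoke around 500 pA at −70 mV. Target apical neurons, since it won't suit basal V2R cells. Expect about one responder in ten at best, possibly under one in a hundred, so calcium imaging may help find them. Currents this large aren't well established, so confirm their size and stability with your mice and internal. Then compare control, blocker and washout within each cell, with DMSO matched.

If responders are too scarce, record the electrovomeronasogram, the field potential summed over many neurons. Expose the luminal surface of the sensory epithelium, keep it superfused, and rest a saline-filled pipette of about 1 MΩ on it. Record DC, low-pass filtered at around 20 Hz, and apply 1:100 urine for 0.5 to 1 s every two minutes. Look for a negative deflection of tens to hundreds of microvolts. Take three responses each in control, blocker and washout, with a vehicle run to measure rundown. An artificial urine control at the same dilution will expose salt and flow artefacts.

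You can also count evoked spikes in loose patch, subtracting baseline firing. Spike counts are nonlinear, though, and can fall because a drug affects excitability, so check that firing to a small potassium step survives.

If you need the urine current itself, expect only modest gains. Calcium-activated chloride channels carry much of the response, and a gluconate internal leaves little driving force for them at −70 mV. Try about 140 mM KCl or CsCl with no more than 0.5 mM EGTA, remembering that this changes the mix of currents your blocker sees and may still leave only a few picoamps. If responses start larger and fade after break-in, suspect washout and use perforated patch. Choose deeper cells with intact dendrites and aim at the knob. You can also try 1:50 or 1:20 urine, with a matched salt control because urine is rich in potassium.

Before any of that, refilter your existing traces at 20 Hz, average the repeats and measure charge over a fixed window. Do the same on a stretch of baseline. If the block you expect isn't about three times the scatter of those blank measurements, go straight to a bigger signal.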